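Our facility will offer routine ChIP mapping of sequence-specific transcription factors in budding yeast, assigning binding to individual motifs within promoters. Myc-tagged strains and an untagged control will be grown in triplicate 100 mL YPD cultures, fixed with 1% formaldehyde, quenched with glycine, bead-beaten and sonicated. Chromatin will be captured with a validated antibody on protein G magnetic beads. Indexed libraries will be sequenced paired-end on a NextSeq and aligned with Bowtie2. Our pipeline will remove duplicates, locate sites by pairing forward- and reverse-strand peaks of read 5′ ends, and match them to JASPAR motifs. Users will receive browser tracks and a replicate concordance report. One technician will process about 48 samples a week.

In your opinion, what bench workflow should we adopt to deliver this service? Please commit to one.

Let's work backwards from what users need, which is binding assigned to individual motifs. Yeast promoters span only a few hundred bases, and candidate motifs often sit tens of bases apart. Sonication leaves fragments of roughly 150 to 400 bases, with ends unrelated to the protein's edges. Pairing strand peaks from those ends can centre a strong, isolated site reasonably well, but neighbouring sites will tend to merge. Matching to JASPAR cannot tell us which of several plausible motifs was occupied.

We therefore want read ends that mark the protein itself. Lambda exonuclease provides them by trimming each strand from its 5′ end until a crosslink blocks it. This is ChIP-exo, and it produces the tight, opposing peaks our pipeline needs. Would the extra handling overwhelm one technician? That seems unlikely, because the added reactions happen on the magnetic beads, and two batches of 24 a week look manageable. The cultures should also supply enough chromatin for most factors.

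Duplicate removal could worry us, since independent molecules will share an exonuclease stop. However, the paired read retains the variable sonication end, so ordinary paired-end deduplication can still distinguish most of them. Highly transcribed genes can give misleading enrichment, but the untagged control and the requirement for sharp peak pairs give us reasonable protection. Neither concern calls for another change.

Could we save labour by tagmenting on the beads? Reasoning suggests that Tn5 might even cut closer to the protein. Only experimental results, and we have few so far, indicate that it tends to mix the strands' 5′ ends across a site and add broad shoulders, which undermines our peak pairing.

I would therefore adopt ChIP-exo, attaching both adapters by ligation. We can check it with one Reb1 library, using exonuclease-end reads in 2 kb windows around strong, isolated motifs. After subtracting background, we calculate the fraction of ends that are forward and left of the motif, or reverse and right of it. A value near 1 supports opening the service. A value near 0.5 means the strands are mixed and pairing cannot yet be trusted.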